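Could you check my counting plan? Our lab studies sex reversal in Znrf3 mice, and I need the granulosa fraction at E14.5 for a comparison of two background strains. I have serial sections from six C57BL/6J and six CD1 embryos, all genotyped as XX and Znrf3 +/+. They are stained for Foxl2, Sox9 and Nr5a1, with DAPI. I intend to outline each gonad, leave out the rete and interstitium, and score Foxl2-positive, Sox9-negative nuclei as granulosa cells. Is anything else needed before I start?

Your plan suits these embryos. That scoring rule becomes misleading in sex-reversing XY gonads, such as Znrf3 mutants, where Pax8-expressing supporting-like cells increase greatly, acquire Foxl2 and appear to extend into the ovarian poles. Removing the rete then leaves them in the count, so you would need a Pax8 co-stain and would still treat the result as provisional.

Your embryos are all wild-type XX. Their supporting-like cells are a small population near the rete, which you already exclude, so go ahead with the slides you have.

1. Code the slides so that you score them without knowing the strain.
2. Choose sections at a fixed interval from a random start, covering both poles and the centre. Space them so that no nucleus is counted twice.
3. Image both strains with the same settings, and set each channel's threshold from negative-control background.
4. Outline the gonad using Nr5a1 and morphology. Leave out the mesonephros and rete by the same anatomical rule in every embryo, checking neighbouring sections where the boundary is unclear.
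5. Count all somatic nuclei within the outline, omitting germ cells, which have large, round nuclei and lack Nr5a1. This is your denominator.
6. Count the Foxl2-positive, Sox9-negative nuclei outside the interstitium as granulosa cells.
7. Sum the counts across sections for each embryo, and calculate 100 × granulosa cells / gonadal somatic cells.
8. Compare the strains with the embryo as the replicate, showing individual values and noting which embryos share a litter.

Check developmental stage by limb morphology as well as plug date, since embryos of the same nominal age can differ. In your methods, state how you drew the rete boundary and that interstitial cells remained in the denominator. You can then report the values as granulosa fractions in the usual way.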